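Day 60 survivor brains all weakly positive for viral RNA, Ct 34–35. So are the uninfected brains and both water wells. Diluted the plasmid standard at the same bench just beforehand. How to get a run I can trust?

This is almost certainly plasmid carryover from diluting the standard. Matching Cts in water, uninfected brains and survivors suggest something shared, such as the master mix, water or a pipette. The run can't tell you whether the survivors have residual RNA, but your stock RNA may well be fine.

Discard the opened water, mix and working primers and probe. Clean the bench, racks and pipette exteriors with fresh 10% bleach for ten minutes, then rinse, since ethanol won't destroy DNA. Prepare fresh mix somewhere that never sees plasmid or PCR product, with dedicated pipettes, filter tips and a clean coat. Add samples elsewhere and cap them before handling the standards last. Single-use aliquots of diluted standard save reopening the concentrated stock.

Before spending survivor RNA, run about eight water wells plus uninfected brain RNA with and without reverse transcriptase. Signal without RT points to DNA. If the water is clean but the brains stay positive, the RNA or cDNA is contaminated, so re-extract from reserved tissue with an extraction blank and DNase treatment. If the water stays positive, replace the primer stocks and try another room. A plasmid backbone PCR helps distinguish plasmid from old amplicon. With SYBR, check the melt curve too, because primer dimers can appear at these Cts. For stubborn contamination, switch to a viral target outside the plasmid insert.

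Once the blanks are clean, run survivors in triplicate with no-RT controls, uninfected brains, scattered water wells and a host gene. Call a positive only if it replicates, depends on RT and has clean negatives alongside it, ideally confirmed with a second target. Don't subtract the background or move the cutoff to rescue this run. Report negatives as below your detection limit, and remember that genuine RNA at day 60 doesn't by itself mean infectious virus.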